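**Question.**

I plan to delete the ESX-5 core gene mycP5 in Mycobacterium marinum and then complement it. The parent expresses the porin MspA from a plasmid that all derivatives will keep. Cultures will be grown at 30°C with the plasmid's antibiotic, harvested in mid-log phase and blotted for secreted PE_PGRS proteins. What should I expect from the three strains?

**Best answer.** Plasmid loss is the obvious concern, but continuous antibiotic selection covers that.

Growing cells after a damaging change does invite takeover by the least affected. In cultures given a gene editor with toxic polyethylenimine, for example, lightly dosed cells probably overgrow the edited ones. With an ordinary parent, ESX-5 deletion selects for unplanned envelope leaks that a normal PDIM lipid profile cannot exclude.

That happens because only permeable cells survive the deletion. Yours are all permeable beforehand, since MspA opens channels through the outer membrane and makes ESX-5 dispensable. No rare variant is needed, and your comparison has the equally permeabilized parent that it requires.

Run the blot as planned, with equal loading. Expect a viable mutant, with PE_PGRS secretion present in the parent, lost on deletion and restored by complementation, and report this for the MspA background.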